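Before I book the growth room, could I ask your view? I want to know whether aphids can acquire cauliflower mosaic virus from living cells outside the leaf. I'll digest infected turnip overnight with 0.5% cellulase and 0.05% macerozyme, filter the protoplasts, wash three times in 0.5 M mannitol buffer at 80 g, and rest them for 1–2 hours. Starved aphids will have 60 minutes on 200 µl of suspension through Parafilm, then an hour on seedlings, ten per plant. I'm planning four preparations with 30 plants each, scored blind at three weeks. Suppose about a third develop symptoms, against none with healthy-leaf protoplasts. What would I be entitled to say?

Aphids normally pick up this virus during brief punctures of living cells, and it stays on their stylets only with the viral helper protein P2. Protoplasts keep both components concentrated inside a membrane that stylets can pierce, while three washes remove most of what escaped during digestion.

Some cells will burst during resting and feeding, so could the aphids be drinking released virus instead? That material would be diluted into the whole 200 µl, probably to a level orders of magnitude below that inside a cell, and aphids sample tiny volumes. With a mostly intact preparation, leakage is an unlikely explanation for infection in a third of the plants.

So roughly 40 of 120 plants, spread across four preparations and with clean healthy controls, would entitle you to say that aphids acquire transmissible virus from infected protoplast suspensions, very probably from the living cells, and that intact leaf tissue is unnecessary. Report the rate as per plant with ten aphids, which is roughly 4% per aphid if they act independently. I'd book the room.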